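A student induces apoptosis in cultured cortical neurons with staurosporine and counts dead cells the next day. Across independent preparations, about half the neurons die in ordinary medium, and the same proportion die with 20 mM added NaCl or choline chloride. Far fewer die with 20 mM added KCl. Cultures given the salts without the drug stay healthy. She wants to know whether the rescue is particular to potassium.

**1. When would testing just one salt concentration give a false impression?**

It would do so if the control salts also prevented most death, as tens of millimolar sodium or choline can when amoebae attack cells. Nearly complete rescue in every group hides unequal potencies. One must then titrate each salt, compare half-inhibitory concentrations and confirm with a second potassium salt.

**2. Which observation decides whether that applies to her neurons?**

Death with NaCl or choline chloride equals death in ordinary medium. Her controls are inactive at this dose, so they cannot be masking anything. They also match the added chloride and osmolarity, which leaves potassium as the explanation for the difference.

**3. How should she analyze and describe the result?**

She should make the usual comparison of KCl against each control, paired by preparation, and give the differences with confidence intervals. Clear reductions support potassium-selective rescue at 20 mM without any titration. They do not prove that reduced efflux is responsible, because raised potassium also depolarizes neurons and promotes calcium entry.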